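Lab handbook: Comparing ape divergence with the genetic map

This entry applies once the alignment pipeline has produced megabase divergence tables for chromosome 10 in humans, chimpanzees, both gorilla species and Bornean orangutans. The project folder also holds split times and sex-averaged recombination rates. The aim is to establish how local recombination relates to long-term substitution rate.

1. Compute pairwise divergence–recombination covariances with and without the outer quarters. Fast-evolving, highly recombining ends can make the total positive even when the interior is negative.
2. Graph both sets against split time, because substitution rate differences accumulate.
3. Record the trends separately, since they may run in opposite directions. An increasingly negative interior indicates that higher-recombination windows substitute more slowly, possibly through purifying selection.
4. Confirm the sign with different boundaries and another chromosome, because not every lab sees this reversal.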